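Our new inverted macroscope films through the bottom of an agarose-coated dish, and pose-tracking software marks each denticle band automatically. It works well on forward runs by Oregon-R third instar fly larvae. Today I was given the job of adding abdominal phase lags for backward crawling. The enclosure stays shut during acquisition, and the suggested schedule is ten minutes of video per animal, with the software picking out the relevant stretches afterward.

The tracker can only find what the larva does. Unprompted reversals rarely exceed two waves, so ten minutes may contain nothing usable. Poking before I shut the enclosure would buy only a brief response.

I will therefore tie one filament of dental floss around the thorax and leave it there throughout acquisition. The continuing squeeze should produce runs of 3–10 backward waves. The loop belongs in front of the first abdominal denticle band, snug enough to dent the cuticle without cutting, with its tails clipped so they do not confuse the tracker. Tension is poorly specified, so I will work it out on spare animals, going tighter if they do not reverse and starting over more loosely if peristalsis ceases.

From straight runs of three or more waves, I will take each segment's phase from its coherence with A7 at the crawling frequency. Such abdominal lags are not detectably different from those of an isolated nervous system, though the evidence is limited. I will mark the files as constriction-induced and exclude thoracic landmarks.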